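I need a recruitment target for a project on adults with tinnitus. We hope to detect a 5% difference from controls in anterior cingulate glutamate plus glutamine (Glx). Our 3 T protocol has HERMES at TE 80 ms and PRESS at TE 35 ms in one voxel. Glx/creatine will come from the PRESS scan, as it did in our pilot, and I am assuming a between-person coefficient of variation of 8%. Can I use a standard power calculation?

You can. For 80% power at two-sided α = 0.05, allow about 16 × (CV/d)² participants per group, where CV is the coefficient of variation and d is the expected difference, both in percent. That gives 16 × (8/5)², or about 41 usable participants in each group.

I would hesitate if HERMES were supplying your Glx. Among adults, its sum spectrum typically yields a larger CV than its GABA difference spectrum, despite needing no subtraction, and the estimates can shift with linewidth. Neither can be trusted to sort individuals as short-TE PRESS does, so a conversion factor would not justify borrowing a PRESS sample size. That picture varies between labs, and you should check it in your paired scans before ever dropping PRESS.

Your outcome and your pilot both use short-TE PRESS, however, so that concern does not affect this calculation. An 8% CV is reasonable for the cingulate. Add your normal allowance for withdrawals and rejected spectra, keep the acquisition and fitting the same as in the pilot, and start recruiting.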